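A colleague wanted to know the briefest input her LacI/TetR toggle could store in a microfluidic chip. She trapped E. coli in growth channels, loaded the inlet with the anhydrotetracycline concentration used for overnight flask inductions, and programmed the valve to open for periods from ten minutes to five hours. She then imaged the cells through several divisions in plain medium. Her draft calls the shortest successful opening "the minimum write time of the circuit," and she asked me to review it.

That time holds only for the concentration she loaded. A dose that works overnight may inactivate the repressor too slowly for a brief pulse, and fivefold more can sometimes cut hours to about half an hour. She should cross 1, 2.5, 5 and 10 times her dose with 15, 30 and 60 minutes, keep a long positive control, and check growth. She should then report the shortest adequate pulse per concentration, with switched fraction and time since washout. Until then, her draft should name the dose and say that higher ones may write much faster.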